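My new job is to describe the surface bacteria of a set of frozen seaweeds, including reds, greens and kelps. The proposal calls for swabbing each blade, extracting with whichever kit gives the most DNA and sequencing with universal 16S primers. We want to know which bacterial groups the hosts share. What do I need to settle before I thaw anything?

First I need to know where my reads will go, since these primers also amplify chloroplasts. A swab damages host cells, and in frozen Palmaria stenogona and Saccharina japonica it gives proportionally more chloroplast reads than a wash, as does homogenizing. The wash probably ruptures fewer cells. Yet it has no clear edge over homogenizing in Ulva lactuca, so I should check each host.

That means three swabbed and three washed pieces per species, with one kit for each comparison. For washes, I'll shake 1.5–5 g in phosphate-buffered saline plus 1% BFR Peroxyvir biofilm remover (two hours, 25 °C, 180 rpm). I'll spin out debris (300 × g, 15 minutes), then pellet the supernatant for extraction (10,000 × g, 10 minutes, 4 °C).

Choosing kits by yield would mislead me. QIAamp Fast DNA Stool recovers almost nothing measurable from kelp washes but sequences well. I'll try it for kelps and GeneJET Genomic elsewhere, testing PCR neat, tenfold and hundredfold diluted, and sequencing blanks.

Preparation shifts bacterial proportions, so I'll record it for every sample. Wherever washing reduces the host's share with adequate bacterial depth, it replaces the swab.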